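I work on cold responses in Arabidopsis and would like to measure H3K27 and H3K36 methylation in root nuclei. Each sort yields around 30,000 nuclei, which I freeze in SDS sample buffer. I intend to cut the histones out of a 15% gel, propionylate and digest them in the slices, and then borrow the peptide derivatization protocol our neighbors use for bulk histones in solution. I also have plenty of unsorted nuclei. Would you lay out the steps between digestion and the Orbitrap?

Change the borrowed protocol at the phenyl isocyanate (PIC) step. The solution recipe, 3 µl of 1% PIC for an hour, labels peptides from gel slices incompletely. Each affected peptide appears in two forms, and a scarce methylation state may become too faint to measure. Use five times the reagent and a 90-minute reaction. Do not count on a longer wait to rescue the dilute stock.

1. Pool sorts before loading the gel. Many common marks are measurable from about 1,000 cells, but full coverage of the K27/K36 peptide takes roughly 100,000. Arabidopsis has a small genome, so you may need more.
2. After digestion, draw out the peptides with 50% acetonitrile followed by 100%. Skip the customary formic acid, which interferes with the reaction.
3. Evaporate to less than 3 µl, add water to 9 µl, and set the pH to 8.5 with 1 µl of 1 M triethylammonium bicarbonate.
4. Make fresh 5% PIC from 5 µl of reagent and 95 µl of acetonitrile. It is toxic to inhale, so handle it in a fume hood.
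5. **Add 3 µl to each sample and incubate at 37 °C for 90 minutes.**
6. Add 8 µl of 1% trifluoroacetic acid, dilute to lower the acetonitrile content, and desalt.
7. Separate the now more hydrophobic peptides over 50 minutes, initially trying 10–45% B (80% acetonitrile, 0.1% formic acid).

Rehearse everything, including the gel, with a matching number of unsorted nuclei. The recipe comes from a single laboratory, and you will need to measure its benefit in roots. Set N-terminal PIC (+119.0371 Da) as variable in the search, or failures will be invisible. For several intense peptides, express the labeled area as a fraction of both forms together. This is only comparative, as ionization differs and short unlabeled peptides may go undetected. If plenty remains unlabeled, verify the pH and the freshness of the PIC, then adjust concentration and time one at a time.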